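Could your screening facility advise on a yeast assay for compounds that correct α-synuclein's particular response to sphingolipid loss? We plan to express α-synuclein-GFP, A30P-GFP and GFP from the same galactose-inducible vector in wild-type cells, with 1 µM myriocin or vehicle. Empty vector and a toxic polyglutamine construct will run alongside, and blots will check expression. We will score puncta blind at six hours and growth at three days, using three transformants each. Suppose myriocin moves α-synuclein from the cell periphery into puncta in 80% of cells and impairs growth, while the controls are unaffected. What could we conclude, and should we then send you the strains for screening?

A shift into puncta in 80% of cells, scored blind across three transformants, would be hard to attribute to observer bias or an odd clone. The blots address altered expression, GFP addresses the tag, and empty vector shows whether this dose of myriocin impairs growth by itself. An unchanged polyglutamine strain would also argue against the drug simply worsening any protein stress.

Where those controls sit in the cell matters, though. Wild-type α-synuclein starts at the plasma membrane, whereas A30P binds membranes poorly and is largely cytosolic in yeast. GFP is soluble, and polyglutamine forms internal aggregates. None starts at the periphery, so none can show whether myriocin displaces peripheral membrane proteins generally. That is a real risk, because sphingolipid depletion changes plasma membrane organization and trafficking. The puncta could be internal membranes that collect many lipid-binding proteins, and every listed control would still look unaffected. A screen might then mostly recover compounds that restore the membrane or blunt myriocin's action.

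The proposed result would therefore show that myriocin redistributes α-synuclein and sensitizes cells expressing it, probably through a process requiring membrane binding. It would not yet show that the response is particular to α-synuclein, that the puncta are aggregates, or that they cause the growth defect. Only the first of these gaps undermines the stated purpose of your screen.

Before sending the strains, add one unrelated protein that binds the plasma membrane in a similar way, such as the GFP-tagged amphipathic helix region of Spo20. Use the same vector and scoring, with comparable expression and a clear peripheral signal in vehicle. If it stays peripheral and its cells grow normally in myriocin, a selective response is reasonably supported, and you should send the strains with that one as a counterscreen. If it also relocates or impairs growth, hold the shipment and redesign the assay around whichever readout, if any, still distinguishes α-synuclein.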